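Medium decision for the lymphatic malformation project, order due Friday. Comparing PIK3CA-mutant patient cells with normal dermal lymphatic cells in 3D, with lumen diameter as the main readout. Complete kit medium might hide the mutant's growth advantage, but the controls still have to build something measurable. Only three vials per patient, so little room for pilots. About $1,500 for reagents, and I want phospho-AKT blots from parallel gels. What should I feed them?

Feed both a lean medium: endothelial basal medium with 1% FBS, 10 ng/mL FGF-2, 50 µg/mL ascorbate and about 20 ng/mL PMA to help the controls open lumens in collagen. Leave out insulin, IGF-1, EGF and VEGF, which raise AKT signaling and could narrow the difference. Expand everything in complete medium, then rest it for four hours in 1% serum before embedding.

On Friday, order those components, a small vial of VEGF-C, alpelisib, phosphatase inhibitors, and antibodies to phospho-AKT Ser473 and total AKT. That should be near your budget, but get quotes.

Pilot only on normal cells, crossing 0, 5, 20 and 50 ng/mL PMA with 0 or 25 ng/mL VEGF-C. Choose the leanest condition that gives measurable lumens at 72 hours, favoring no PMA if possible because it can alter both diameter and AKT signaling. If none works, fall back on quarter-strength kit supplements.

Then thaw one vial per patient, bank some of the expansion, and compare lean medium, lean plus 1 µM alpelisib, and complete medium. Count nuclei so you can tell wider lumens from more cells.

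For blots, harvest parallel gels at 24 hours without refeeding, which would spike phospho-AKT. Drop them straight into hot SDS sample buffer with inhibitors, and normalize to total AKT, since collagen distorts protein assays.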